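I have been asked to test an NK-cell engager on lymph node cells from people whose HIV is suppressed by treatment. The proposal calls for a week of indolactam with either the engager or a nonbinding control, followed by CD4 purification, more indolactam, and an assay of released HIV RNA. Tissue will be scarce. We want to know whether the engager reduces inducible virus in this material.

Above all, I must establish that each donor's control culture could reveal the reduction we expect. With blood cells, indolactam pretreatment alone weakens the later RNA response in roughly one donor in two. Node cells could well do the same, and two nearly silent cultures would look alike however good the engager was.

So I will spend some tissue on vehicle and indolactam-only pretreatments beside the proposed pair, replicate all four, and re-stimulate them identically. Indolactam alone against vehicle will show whether the baseline fell. The nonbinding control's level and scatter will show whether our target reduction, say a halving, would be detectable. I needn't settle whether a fall reflects lost cells, desensitized cells or something else, as that calculation comes out the same.

With enough control signal, I will take engager versus control as the added effect on inducible RNA under this schedule, lowered baseline or not. Without it, I will record a null as inconclusive. I am dropping any thought of a dose series so that every donor gets all four arms.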